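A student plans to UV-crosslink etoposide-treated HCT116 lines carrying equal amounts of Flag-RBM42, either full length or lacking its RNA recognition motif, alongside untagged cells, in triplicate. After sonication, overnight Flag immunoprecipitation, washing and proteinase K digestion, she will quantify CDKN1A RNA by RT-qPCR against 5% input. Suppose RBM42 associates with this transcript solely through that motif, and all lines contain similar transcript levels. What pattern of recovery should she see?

Ultraviolet light covalently joins RNA to proteins that are touching it. Sonication breaks open the cells and shears the RNA, and the Flag antibody then captures tagged RBM42 with its attached fragments. Proteinase K releases these for RT-qPCR. Expressing recovery as a percentage of input corrects for the amount of transcript available, while untagged cells show how much sticks to the beads and antibody alone.

Removing a domain can destabilise a protein, and less bait would recover less RNA even if binding were intact. Here, however, the lines carry equal amounts of the two proteins, both with the same tag, so abundance cannot account for a difference. Their CDKN1A levels are similar too.

She should therefore see clear CDKN1A enrichment with full-length RBM42, and recovery at or near the untagged background with the deletion mutant. The mutant will still be immunoprecipitated, but it has lost its only means of associating with this transcript. Background will probably be detectable, since etoposide makes CDKN1A abundant and some RNA always survives washing.

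Across the triplicates, input Ct values should be similar, the full-length pulldown should have a lower Ct, and the mutant and untagged pulldowns should have similarly high ones. Recovery is calculated as 5 × 2^(input Ct − IP Ct) percent. The size of the enrichment cannot be predicted, but its pattern would show that the association requires the RNA recognition motif.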